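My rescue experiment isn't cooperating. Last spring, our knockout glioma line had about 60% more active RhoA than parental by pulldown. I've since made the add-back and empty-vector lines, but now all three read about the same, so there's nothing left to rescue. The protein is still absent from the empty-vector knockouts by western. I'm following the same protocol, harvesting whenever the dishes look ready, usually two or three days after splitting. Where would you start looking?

I'd start with the state of the cells at harvest. RhoA activity shifts with density, time since plating and time since feeding, easily enough to bury a 60% difference. Harvesting by eye on day two or three lets all of those vary, especially if the lines grow at different rates.

Seed counted cells to reach 50 to 60% confluence at exactly 48 hours, with selection drugs removed. Compare dishes fed 24 hours earlier with dishes starved overnight, with and without three minutes of 10% serum, since the defect may only show at rest or upon stimulation. Check whether your serum lot has changed since spring, too.

My second suspect is adaptation. Months of culture plus selection can allow compensation or enrich an unrepresentative subpopulation, even with the protein still absent. Thaw knockout and parental vials frozen near the original experiment, test everything for mycoplasma, and give them two passages to recover.

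Third, the pulldown may have lost its range, because tired beads or slow handling make everything look alike. Check this first, while the cells recover, by loading lysate with GDP or GTPγS. Replace the beads if the separation is poor. GTPγS won't reveal hydrolysis during harvest, so also lyse one dish at a time on ice, clear for two minutes and snap-freeze.

Then run the thawed pair beside your three current lines, normalizing to total RhoA. If both knockouts are elevated, it was the conditions or assay, and you can read the rescue. If only the early knockout is elevated, the empty-vector line has changed. Remake both derivatives as pools from early stocks and assay within a few passages, ideally using an inducible add-back.

Should neither differ across three experiments with a clear serum response, treat the spring result as unconfirmed. Test acute depletion by siRNA or a fresh CRISPR pool before doing more rescue work, preferably with a G-LISA, which usually handles modest differences better.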